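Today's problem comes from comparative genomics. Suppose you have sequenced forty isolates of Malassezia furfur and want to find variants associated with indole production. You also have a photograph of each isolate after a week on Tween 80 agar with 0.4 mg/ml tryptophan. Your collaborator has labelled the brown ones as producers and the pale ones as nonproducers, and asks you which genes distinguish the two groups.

Before you touch the genomes, ask what those labels measure. On this agar, at doses up to 0.5 mg/ml, a perfectly capable strain can look feeble. Colour reflects how each strain responds to its carbon, inorganic sulfur and nitrogen supply. Your association could therefore find genes for coping with one medium, and no statistical refinement would repair the labels.

So you phenotype again. Start with peptone-free mDixon, in which indole production has been chemically confirmed. A litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Give each isolate 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, and take pictures on days 4 and 8. The medium is itself coloured, so keep uninoculated blanks. Judge both the colony and its halo against that isolate without tryptophan, and rank where the colour is still increasing.

Now comes the step that protects your nonproducer group. Give every pale isolate about ten days on another base. Per litre, use 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Neither recipe gets peptone or ammonium. Whatever browns here belongs in a separate, medium-dependent category.

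Then grow your candidates in liquid for a week, and divide blank-corrected supernatant OD400 by culture OD600, so that poor growth cannot pass for poor production. Confirm by LC-MS, with and without tryptophan, because losing pigment does not mean losing every indole. Your low group should contain only isolates that grow comparably, remain pale on both bases and are low in your target compounds.

Only now do you compare genomes. How many labels will change? The evidence is too limited to say, so count them yourselves. And remember that behaviour in culture may not predict behaviour on skin.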